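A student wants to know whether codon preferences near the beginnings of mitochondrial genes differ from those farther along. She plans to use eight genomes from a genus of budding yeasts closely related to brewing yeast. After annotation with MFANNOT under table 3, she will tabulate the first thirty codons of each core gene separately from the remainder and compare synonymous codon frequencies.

Her counts come from cutting each spliced coding sequence into triplets. If the called start is at position s, the first window runs from s to s + 89. Moving that start upstream by k codons adds k triplets that do not belong to the gene, and moving it downstream drops k real ones. Either shift replaces k of her thirty codons, up to the whole window.

Under table 3, MFANNOT can make such shifts in budding yeasts by calling AUA starts. She therefore needs an independent check on s. She should annotate her genomes and the curated Saccharomyces cerevisiae reference under tables 3 and 4, then compare the unedited starts with curated homologs.

Grouping triplets into synonymous families is a separate operation. Table 3 assigns CUN to threonine and AUA to methionine, while table 4 assigns them to leucine and isoleucine. The grouping must follow each organism's code, inferred with Codetta, for example.

Where table 4 recovers the conserved AUG, she should take its boundaries, repair remaining truncations or extensions, and group the counts by the organism's own code.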